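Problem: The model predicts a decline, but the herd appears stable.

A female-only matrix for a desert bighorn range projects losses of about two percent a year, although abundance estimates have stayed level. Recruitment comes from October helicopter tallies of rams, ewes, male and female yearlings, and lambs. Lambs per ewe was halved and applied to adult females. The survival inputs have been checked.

Likely cause: Crews may have logged a varying fraction of yearlings, male and female, as ewes. Separate yearling columns do not prevent this.

Check: Given similar coverage, yearling females should approximate half of last October's lambs times their survival. Repeated zeros or deficits are suggestive, though they are not proof.

Fix: Make both of these changes, because the first alone deepens the shortfall.

1. Recalculate each survey's R as lambs divided by the sum of ewes and all yearlings, including males and those of unknown sex.

2. Predict female lambs as 0.5 × R × (adult females + 2 × yearling females), all at the same census. In a lamb, yearling and adult matrix, multiply each stage's survival by 0.5 × next October's R for the top row, then double the lamb entry. Those survivors become the nonbreeding yearlings in R's denominator.

Verify: A hypothetical herd with 64 ewes, 8 yearlings of each sex and 20 lambs has R = 0.25. Adults alone yield 16 lambs, whereas 0.25 × (64 + 16) restores all 20.

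If independent data show unequal yearling sexes on surveys, replace 2 with one plus their male-to-female ratio.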